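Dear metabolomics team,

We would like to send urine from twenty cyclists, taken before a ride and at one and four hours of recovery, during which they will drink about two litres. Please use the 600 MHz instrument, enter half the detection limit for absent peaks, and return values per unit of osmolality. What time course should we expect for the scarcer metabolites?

Dear colleagues,

Your request applies one changing correction to every value. That works for values sharing the change, and writes its inverse into those that don't. Exon arrays suffer similarly when a gene's change is estimated to be larger than its exons' changes, so that subtraction turns expression into apparent splicing.

Your substituted value cannot dilute. If osmolality runs 700, 350 and 175 mOsm/kg, a compound absent throughout will run one, two and four times baseline. Fitted noise can do the same, and both would resemble a recovery response.

We suggest normalising only after confirming that each metabolite is quantifiable in the weakest urine and tracks osmolality. We would review those fits, count values below the quantification limit at every time, and restrict each metabolite to comparisons where it is measurable. Occasional low readings would be kept and flagged, and nondetects censored. We would then check for log-log slopes near one against osmolality, overall and within times, and send flat metabolites separately as raw concentrations.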